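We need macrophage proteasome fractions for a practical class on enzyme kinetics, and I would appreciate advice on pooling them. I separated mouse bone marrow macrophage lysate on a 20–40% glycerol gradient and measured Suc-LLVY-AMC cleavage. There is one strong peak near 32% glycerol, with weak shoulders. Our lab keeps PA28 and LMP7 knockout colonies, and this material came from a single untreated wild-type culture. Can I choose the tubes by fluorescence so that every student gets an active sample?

Yes, choose them by activity. That readout becomes unreliable when you compare cultures to discover whether PA28 or LMP7 has been lost. A nearly normal peak can persist without PA28, and β5 can take over from LMP7, so that comparison calls for blots of both proteins alongside knockout controls.

Your fractions all come from one untreated wild-type culture. There is no depletion to diagnose, and cleavage is exactly the property your students need.

1. Subtract the substrate blank and pool the adjacent fractions with the highest activity, leaving out the shoulders.
2. Confirm that a proteasome inhibitor suppresses the pool's signal.
3. Test a few dilutions with about 100 μM substrate at 37°C, and pick one that stays linear for 30 minutes.
4. Mix well and dispense identical aliquots, keeping ATP, magnesium and glycerol in the buffer.

Different labs get mixed results from proteasome preparations, so try one aliquot after storing it exactly as you will for the class. If it gives a clear, linear signal, the pool is ready.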